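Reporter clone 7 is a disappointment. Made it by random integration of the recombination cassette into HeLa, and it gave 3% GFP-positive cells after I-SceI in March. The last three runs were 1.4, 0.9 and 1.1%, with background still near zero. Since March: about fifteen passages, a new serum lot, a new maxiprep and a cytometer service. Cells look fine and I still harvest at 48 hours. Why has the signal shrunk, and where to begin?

My best bet is poorer I-SceI delivery from the new maxiprep, followed by reporter silencing. Begin by transfecting early-passage and current cells with the new prep and a trusted one, including an mCherry plasmid throughout.

1. If the loss follows the plasmid, check it by digest and make a fresh endotoxin-free prep.
2. If it follows the cells despite equal mCherry, the cassette has probably been silenced or lost. Bank early cells and limit use to about ten passages, or subclone if none remain.
3. If everything stays low, compare serum lots, since slower cycling reduces recombination, and try a 72-hour harvest.

Meanwhile, overlay March's flow files on recent ones. If the positives have slid towards the gate, reset the voltage and gating with a GFP control.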